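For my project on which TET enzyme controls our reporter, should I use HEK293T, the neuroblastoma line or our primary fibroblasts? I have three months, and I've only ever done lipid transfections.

I'd use HEK293T, provided your reporter's behaviour isn't specific to neural cells. They take up siRNA and plasmids easily with lipids, so three months is enough for knockdowns, repeats and a rescue. Neuroblastoma lines vary a lot in transfectability, and primary fibroblasts grow slowly, senesce and take plasmids poorly.

Spend the first two weeks measuring TET1, TET2 and TET3 by qPCR and checking that the reporter responds to TET activity. Endogenous activity and 5hmC are low in 293T, so compare overexpression of each TET with a catalytically dead version. The reporter's format matters too: plasmid from bacteria has no CpG methylation, so a transient reporter may give TETs nothing to act on. Use an integrated reporter if you have one, or methylate the plasmid with M.SssI and compare it with a mock-treated prep.

Then knock down each TET with two independent siRNAs, reverse transfecting at 10 to 20 nM with RNAiMAX or similar. Include a non-targeting control and a triple knockdown, since the enzymes can cover for each other, and keep total siRNA constant. Look for at least 70% knockdown at 48 hours and read the reporter at 72 to 96 hours. Methylation changes can be slow, so also retransfect a set on day three and read it around day seven. Aim to have three independent repeats by week seven, leaving time to rescue your hit with siRNA-resistant wild-type and dead enzyme. Overexpression alone only tells you which TET can act on the reporter.

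Start in the neuroblastoma line instead if your question is about neural regulation or the reporter only responds there. Test it with a GFP plasmid and a positive control siRNA in week one, which also gives you a fallback if 293T shows too little response. I'd choose the fibroblasts only if you need normal or patient cells, and then for a final siRNA confirmation on the endogenous gene, as they usually take up siRNA well.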